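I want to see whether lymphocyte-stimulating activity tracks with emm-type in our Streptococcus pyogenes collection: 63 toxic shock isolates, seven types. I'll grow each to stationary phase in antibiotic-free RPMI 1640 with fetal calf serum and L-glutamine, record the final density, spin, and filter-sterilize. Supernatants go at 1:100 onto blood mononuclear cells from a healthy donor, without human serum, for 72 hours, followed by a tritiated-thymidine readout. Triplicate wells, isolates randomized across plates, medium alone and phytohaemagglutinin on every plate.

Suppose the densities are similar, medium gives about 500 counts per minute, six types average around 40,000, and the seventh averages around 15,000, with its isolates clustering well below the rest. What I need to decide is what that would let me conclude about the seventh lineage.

With similar densities and randomized plates, growth and plate position are poor explanations for the gap. The donor deserves more thought, since HLA class II type and T-cell Vβ repertoire affect responses to individual superantigens. However, each isolate usually secretes several, together recruiting multiple Vβ families, and omitting human serum removes the donor's neutralizing antibodies. To create this gap alone, your donor would have to respond poorly to most of that lineage's mixture. That is possible, but a change in the gap's size between donors is likelier than its disappearance.

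Saturation also matters. As a rough estimate, 1 to 100 ng/mL of superantigen in the culture becomes 10 to 1,000 pg/mL in the well, while the potent ones act at a few pg/mL or less. The six types may therefore be near a plateau. That would hide differences among them, and the 2.7-fold gap in counts could represent tenfold or more in activity.

Could the seventh simply be killing the cells? Streptolysin O would have to remain potent despite oxidation, serum cholesterol and hundredfold dilution, which makes that unlikely.

You could conclude that the seventh lineage's supernatants have lower net lymphocyte-stimulating activity under these culture conditions, while remaining clearly active at 30 times background. Titrating a few isolates per type on two or three more donors would size the difference and establish its generality, and I expect it to hold. The result would not distinguish superantigen repertoire from lower expression or degradation by SpeB, or show lower virulence in patients.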